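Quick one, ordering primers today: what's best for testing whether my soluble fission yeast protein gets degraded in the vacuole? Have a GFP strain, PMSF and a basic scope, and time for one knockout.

Knock out isp6, which encodes the key vacuolar serine protease in S. pombe, and blot for GFP cleavage.

1. Order primers with 80 nt homology arms for a marker your strain lacks, plus checking primers for both junctions.
2. Compare wild type and isp6Δ during growth and after 4 to 8 hours without nitrogen, using TCA extracts. Free GFP near 27 kDa that drops in the mutant while the fusion persists supports vacuolar degradation.
3. Look for vacuolar GFP in isp6Δ. A brief soak in water fuses the tiny vacuoles, making them easier to see.

If cleavage persists, Psp3 may be responsible, so add 1 mM fresh PMSF to the culture. You can also try PMSF on your current strain while the primers ship.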